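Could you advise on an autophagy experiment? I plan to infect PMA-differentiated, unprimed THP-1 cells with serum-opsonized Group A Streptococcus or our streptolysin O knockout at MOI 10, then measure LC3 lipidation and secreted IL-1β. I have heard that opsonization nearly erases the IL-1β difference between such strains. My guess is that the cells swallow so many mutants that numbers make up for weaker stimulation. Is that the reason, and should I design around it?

Possibly, but that has not been established. These cells do ingest one such mutant more than wild type, and opsonization increases its uptake while shrinking its IL-1β deficit. However, serum might change signalling or the bacteria instead. With Francisella in human macrophages, opsonization raises uptake yet lowers release.

Plate intracellular bacteria after antibiotic treatment and measure IL-1β for both strains, with and without serum. If loads differ, crediting uptake requires support from matched loads or a verified uptake block in both strains. Add the unopsonized arms and plating wells before fixing your autophagy doses.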